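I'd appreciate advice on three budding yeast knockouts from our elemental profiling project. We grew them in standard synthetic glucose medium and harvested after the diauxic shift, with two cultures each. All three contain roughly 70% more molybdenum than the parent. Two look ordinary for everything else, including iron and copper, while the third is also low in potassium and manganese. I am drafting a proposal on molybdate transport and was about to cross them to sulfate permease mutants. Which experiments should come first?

Hold the crosses and find out whether these cells are short of iron. In well-supplied yeast, defective high-affinity iron uptake can raise Mo without significantly shifting Fe, Cu, Co, Mn or Zn. Poor copper supply can do the same, because the uptake system requires copper. Your normal readings therefore exclude neither.

First, validate the marker, since the Mo-only pattern rests on one screen and uptake mutants elsewhere have shown low iron or copper. Check that cellular Mo is comfortably quantifiable, then put fet3, ftr1, ctr1 and iron-limited parent cultures through your exact protocol. Look for a rise in Mo, and inspect their Fe and Cu.

Second, repeat your mutants with four cultures each. Measure Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, including Co and Cd if you add them.

Third, correct for biomass and plate, subtract the reference median, and divide by the robust standard deviation. Begin with Z cutoffs of 3.5 for Mo and −3.5 for Fe or Cu, tuning them by control recovery and false discovery rate. Rescore the rest of your project too, accepting any one of the three signals.

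Fourth, assign working hypotheses. For your two Mo-only strains, start with iron uptake, iron handling or copper supply, although some mitochondrial and general transcription mutants look identical. The third strain's low K and Mn favor mitochondrial dysfunction. Low Mg, P and Co would instead have suggested the vacuolar ATPase.

Fifth, do the deciding experiments. Assay growth under iron chelation and expression of iron-regulon genes. Supplement separately with iron and copper, and ask whether growth and Mo return to normal. Plate on glycerol with and without each supplement. Rescue supports a metal supply problem, whereas continued failure favors a mitochondrial one. Measure spent-medium pH as well, because acid-driven adsorption to the wall is one untested explanation for the Mo.

Return to molybdate transport if iron status and respiration both prove normal.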